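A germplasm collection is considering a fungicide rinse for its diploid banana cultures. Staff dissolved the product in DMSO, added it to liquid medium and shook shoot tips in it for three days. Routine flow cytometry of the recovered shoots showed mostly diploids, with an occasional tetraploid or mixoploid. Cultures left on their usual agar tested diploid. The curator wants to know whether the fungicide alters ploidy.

Consider the routes by which a rinsed tip becomes polyploid. Shaking in liquid with solvent can itself yield doubled tissue, with some probability b. Suppose the fungicide converts a fraction f of the remainder. The expected polyploid fraction is then

p = b + (1 − b)f.

The excess due to the fungicide is p − b, and f = (p − b)/(1 − b). A small p fits both a harmless product, where b = p, and an active one, where b = 0. The agar cultures cannot decide between these, because they missed the shaking and DMSO as well.

To obtain b, run equal groups of each accession together, through identical rinses with and without fungicide. Measure ploidy in one shoot per survivor in both, recording each ploidy class and all deaths. Report the difference with a confidence interval and Fisher's exact test.

Little is known about b across species, so it cannot be borrowed. Even 60 entirely diploid controls only bound it below roughly 3/60, or 5%. Until it is measured, the fungicide's role remains unknown.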